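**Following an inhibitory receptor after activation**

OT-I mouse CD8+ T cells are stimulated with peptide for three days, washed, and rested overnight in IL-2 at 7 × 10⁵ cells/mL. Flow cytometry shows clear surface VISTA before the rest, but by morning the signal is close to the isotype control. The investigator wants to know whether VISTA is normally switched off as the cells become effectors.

Repeat the rest at 3 × 10⁶ live cells/mL or more, alongside the original condition, and stain both before reseeding and at 24 hours. Below roughly this density, activated mouse CD8+ T cells lose surface VISTA within a day, whereas crowded cultures keep it for at least three days. The original time course thus confuses dilution with differentiation. If only the dense cells remain positive, the culture conditions explain the decline. Because the threshold rests on one laboratory's work, confirm it by trying several densities in your own plates.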